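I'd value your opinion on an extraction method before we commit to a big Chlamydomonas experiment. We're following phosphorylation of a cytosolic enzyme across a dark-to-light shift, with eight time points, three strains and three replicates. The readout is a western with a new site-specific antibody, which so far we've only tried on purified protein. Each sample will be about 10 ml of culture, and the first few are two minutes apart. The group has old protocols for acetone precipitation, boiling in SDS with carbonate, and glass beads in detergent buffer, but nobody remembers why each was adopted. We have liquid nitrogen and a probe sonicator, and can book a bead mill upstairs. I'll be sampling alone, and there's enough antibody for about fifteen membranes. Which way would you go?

I'd use acetone, because it stops kinases and phosphatases quickly and lets you process all 72 samples later.

1. Pipette each sample straight into 40 ml of acetone at −20 °C, since pelleting live cells changes their light and oxygen supply. Stagger the cultures.
2. Leave at −20 °C for at least an hour, spin, wash with 80% acetone and dry briefly.
3. Sonicate in buffered 2% SDS with phosphatase inhibitors, heat, and assay by BCA before adding reductant.

First, spend two membranes testing dark, light and phosphatase-treated extracts beside your purified protein. The experiment needs nine, leaving four spare.

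Include SDS and carbonate boiling in that pilot, as your fallback if acetone pellets dissolve poorly. Also include unheated bead lysis of the same culture, with phosphatase inhibitors. Most sites tolerate hot SDS, but occasionally it abolishes a phospho signal while total protein stays detectable. If only beads give a band, try dissolving the acetone pellets in 8 M urea without heating, and confirm the signal before committing.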